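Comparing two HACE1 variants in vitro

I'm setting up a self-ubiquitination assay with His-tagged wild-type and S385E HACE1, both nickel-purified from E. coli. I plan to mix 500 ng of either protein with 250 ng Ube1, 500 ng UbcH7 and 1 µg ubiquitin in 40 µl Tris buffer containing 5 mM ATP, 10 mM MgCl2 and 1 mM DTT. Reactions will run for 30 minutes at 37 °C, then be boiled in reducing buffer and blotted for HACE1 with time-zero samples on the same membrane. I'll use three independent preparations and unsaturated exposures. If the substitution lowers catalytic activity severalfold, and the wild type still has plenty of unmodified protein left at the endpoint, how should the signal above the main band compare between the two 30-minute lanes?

I first want to know whether anything besides HACE1 could put ubiquitin on it. Some E2 enzymes modify nearby lysines without an E3, which would give both variants a shared background. To hide a severalfold difference, that background would have to rival the wild-type signal. UbcH7, however, transfers ubiquitin to cysteines, such as the HECT active site, and has very little reactivity towards lysine. Ube1 is unlikely to add much directly, and E. coli has no ubiquitin system to contribute a contaminating ligase. Boiling in reducing buffer also removes thioester-linked ubiquitin, so new higher bands should overwhelmingly reflect HACE1 catalysis.

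Next I ask whether both reactions could reach the same ceiling within 30 minutes. Roughly, the mixture contains 0.12 µM HACE1, 0.05 µM E1, 0.7 µM UbcH7 and 3 µM ubiquitin, with ATP in vast excess. That is about 24 ubiquitins per HACE1 molecule. Long or free chains could draw down this pool, but erasing the difference would require even the slower mutant to approach exhaustion. With plenty of wild-type protein still unmodified, there is no sign of a plateau, and some compression of the difference is much likelier than its disappearance.

I therefore expect the S385E lane at 30 minutes to show clearly less signal above the roughly 100 kDa main band, as a fainter and probably shorter ladder or smear than wild type. Its unmodified band should be as strong or somewhat stronger, and both time-zero lanes should lack the reaction-dependent smear. I would subtract the time-zero background and express the upper signal as a fraction of total HACE1 in each lane. The direction should be reliable, although the ratio need not equal the fold change in catalytic rate, because this is a single endpoint and large conjugates transfer unevenly.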